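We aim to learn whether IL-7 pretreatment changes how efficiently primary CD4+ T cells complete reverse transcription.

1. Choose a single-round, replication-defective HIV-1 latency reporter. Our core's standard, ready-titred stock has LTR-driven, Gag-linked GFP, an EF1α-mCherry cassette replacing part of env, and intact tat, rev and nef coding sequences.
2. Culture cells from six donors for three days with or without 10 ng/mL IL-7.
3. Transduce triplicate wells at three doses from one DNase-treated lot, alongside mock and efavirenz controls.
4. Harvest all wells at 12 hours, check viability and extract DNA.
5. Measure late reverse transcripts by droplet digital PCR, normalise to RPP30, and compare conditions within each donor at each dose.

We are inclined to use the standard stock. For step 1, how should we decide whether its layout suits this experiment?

The measurement in step 5 is a count of viral DNA molecules at 12 hours, so I need the layout to supply a genome that is reverse transcribed and contains the PCR target. Whether GFP or mCherry is later expressed does not enter that count. IL-7 could alter LTR or EF1α activity, which would matter for a fluorescence assay, but I see no route from there to these droplets.

Intact tat, rev and nef give me little concern. Their new expression follows reverse transcription, and a replication-defective virus cannot turn it into a second round. Any effect of Nef or Gag-linked GFP on particle quality is shared by both conditions because they receive one lot. The same is true of the extra genome length, although absolute yields may differ from those of unmodified HIV.

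Carried-over plasmid would amplify just like a late transcript, but the stock is DNase-treated and the efavirenz wells will reveal what remains. The inserts could matter if they disrupted the amplicon. A usual late assay spans U5 and the leader just upstream of gag, so I expect both the env replacement and the GFP to leave it intact. RPP30 accounts for differing cell recovery, while the three doses should reveal saturation.

One thing could still mimic more efficient reverse transcription. If IL-7 lets more particles enter, late copies per cell will rise even when each genome is copied with unchanged efficiency. Efavirenz will not separate those explanations, but neither would a different reporter layout. That limits how I would word the result without giving me any reason to build another vector.

I am therefore confident in using the standard stock, after a quick check of its sequence for the late primer and probe sites. To support a claim about completion specifically, I would also measure early reverse transcripts in the same DNA and compare the ratio of late to early products within each donor.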